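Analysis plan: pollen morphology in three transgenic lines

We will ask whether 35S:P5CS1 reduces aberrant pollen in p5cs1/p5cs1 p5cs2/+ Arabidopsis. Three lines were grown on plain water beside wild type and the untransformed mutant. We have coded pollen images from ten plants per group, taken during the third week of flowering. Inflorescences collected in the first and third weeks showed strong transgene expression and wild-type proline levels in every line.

Expression of 35S-driven P5CS sometimes collapses around flowering, leaving floral proline at the mutant level. That would call for watering with 100 mM NaCl twice weekly from the onset of flowering. Here, floral expression and proline stayed high through the scoring period, so salt is unnecessary and we will analyze the existing images.

We will calculate each plant's percentage of aberrant grains and compare each line with the untransformed mutant, treating plants as replicates. Differences will be reported with confidence intervals, with wild type as the benchmark for normal shape.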